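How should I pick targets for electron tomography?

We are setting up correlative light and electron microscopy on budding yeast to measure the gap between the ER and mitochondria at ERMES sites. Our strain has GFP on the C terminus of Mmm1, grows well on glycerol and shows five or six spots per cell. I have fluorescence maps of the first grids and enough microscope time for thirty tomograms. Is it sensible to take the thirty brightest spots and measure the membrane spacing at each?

You could end up reporting a membrane spacing from a place that has no mitochondrion. Roughly one cell in four with C-terminally tagged Mmm1 contains spots that are away from mitochondria and have no detectable ERMES partners. Mmm1 is anchored in the ER and can cluster there even in a strain that respires normally. Brightness has not been shown to identify the real contacts.

I would prepare grids from cells with Mdm34 or Mdm12 tagged C-terminally at its own locus, plus a mitochondrial matrix marker. If you keep Mmm1, choose targets this way:

1. Add the matrix marker and, ideally, a second subunit in a third colour.
2. Take live whole-cell stacks at 0.2–0.3 µm spacing to learn how common isolated spots are in your strain, since evidence outside W303 is thin.
3. On the grids, select spots that overlap or border mitochondria. Spots containing both subunits tell you what distance to allow.
4. Report the fractions of spots rejected and cells affected.

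Finally, identify both organelles in each tomogram before measuring, because fluorescence overlap alone does not prove membrane bridging.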